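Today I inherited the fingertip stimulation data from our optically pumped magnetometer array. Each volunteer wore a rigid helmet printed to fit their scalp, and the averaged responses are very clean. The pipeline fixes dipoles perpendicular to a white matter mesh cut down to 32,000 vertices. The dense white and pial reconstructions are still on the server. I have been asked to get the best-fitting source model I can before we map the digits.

I could fetch the dense normals, but that buys about 10° of rotation, and MEG needs roughly 15° to notice. Patch averaging is no better. Pointing each dipole from white to pial changes it by about 25°, so my effort belongs there.

I'll retain identical vertices on both surfaces, orient the source at each white position w along (p − w)/‖p − w‖, with p its pial partner, and rebuild the lead fields. Support is thin and comes from conventional sensors, so I'll invert both ways and look for a free energy gain above 3.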